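A hyaluronic acid gel under a mouse's skin disappears almost on schedule even when antibodies clear nearly all the blood's neutrophils. Yet it persists when these immune cells and their relatives cannot make oxidants. My reading suggests that a trickle of remaining neutrophils may be enough.

Human neurons grafted into mouse brain pose a related problem. Some silence their fluorescent marker, so anyone recording from bright cells overlooks them, possibly underrating the graft's maturity. What I take from both is that cells beyond a tool's reach can still be doing the work.

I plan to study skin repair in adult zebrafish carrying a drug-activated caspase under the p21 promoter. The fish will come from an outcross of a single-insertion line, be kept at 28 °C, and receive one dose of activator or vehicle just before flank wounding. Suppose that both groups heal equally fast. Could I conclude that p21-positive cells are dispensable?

I would be assuming complete removal, when leftovers could sustain healing. My activator is like the antibody, and fish cells expressing little caspase would escape as the dim neurons do. Outcrossed carriers have only one copy, so I might dismiss cells that I had never killed. Overlapping curves alone would be inconclusive.

In p21-ATTAC mice, one 2 mg/kg dose of AP20187 can delay closure in homozygotes and show nothing in heterozygotes. Too little caspase is the probable reason, though reports from other labs conflict. For fish, this tells me only what to check.

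I'll incross, identify homozygotes with an assay for the inserted and empty locus, and run the same regimen in both genotypes, each with vehicle controls. I'll keep dosing at injury, because mammalian skin wounds can make p21 from stored mRNA within about 90 minutes. In mice I would count p21-stained cells by skin layer at 24 hours and compare closure on days 1–3. Fish resurface wounds faster, so I'll start both measurements within hours.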